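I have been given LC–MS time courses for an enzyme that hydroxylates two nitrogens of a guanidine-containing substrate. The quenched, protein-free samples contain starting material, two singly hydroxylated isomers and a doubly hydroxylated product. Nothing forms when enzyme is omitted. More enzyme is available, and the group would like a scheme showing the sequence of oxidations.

Having fewer hydroxyls does not prove that a species came earlier. Dihydroxyarginine can revert to monohydroxyarginine without enzyme, and my product might behave similarly. The precedent is slim, so I should test it. Omitting enzyme did not do so, because that tube never held the product.

My priority is to measure the same samples both fresh and aged. I will add an internal standard, inject new supernatants after a uniform short delay, and distinguish isomers by validated fragments. Then I will repeat the measurement after hours, a day and a week at room temperature. Any isomer that climbs as the dihydroxy product disappears has a nonenzymatic origin, at least in part.

Slow decay might explain little of the fresh signal. I will estimate its contribution as f·k·∫D dt across incubation and handling, where D is calibrated dihydroxy concentration, k its first-order decay constant, and f the isomer gained per D lost. Since quenching may change k, I will also check early lags and try each isomer as substrate before drawing solid arrows.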